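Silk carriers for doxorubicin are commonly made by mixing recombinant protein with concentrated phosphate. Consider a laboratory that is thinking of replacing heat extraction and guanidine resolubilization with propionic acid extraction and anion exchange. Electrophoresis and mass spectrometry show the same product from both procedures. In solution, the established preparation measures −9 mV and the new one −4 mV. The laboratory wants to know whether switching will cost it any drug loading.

Make spheres from both stocks and base the decision on them. Solution charge can point the wrong way, because acid-extracted silk that skips guanidine can assemble into spheres about twice as negative, with one and a half to two times the loading. Extra beta-sheet in the stock may alter packing and the residues exposed, although contaminants could also contribute. The evidence is preliminary, so each silk needs checking.

At matched protein concentrations, combine one volume of stock with ten of 2 M potassium phosphate, pH 8. Measure sphere zeta potential in 10 mM NaCl and examine porosity by electron microscopy. Incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin, then divide the drug mass lost from solution by the sphere mass. Test a neutral compound alongside to help distinguish charge from surface area.

To retain a loading advantage, leave the acid stock untreated. For smaller, smooth spheres, precipitate it with 20% ammonium sulfate, dissolve it in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris, pH 7.5. Whether this also equalizes charge and loading is unknown.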